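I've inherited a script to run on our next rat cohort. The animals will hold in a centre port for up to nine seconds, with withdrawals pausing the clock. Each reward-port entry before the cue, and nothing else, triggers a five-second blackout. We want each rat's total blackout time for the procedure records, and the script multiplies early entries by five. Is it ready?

It counts only responses that go all the way, and an endpoint like that overlooks real events that fall short of its requirements. An NMR map of sugar binding can similarly omit an essential contact because no readable hydrogen lies close enough to the protein.

These rats will probably pull out and return much more often than they enter a reward port early. If I were measuring impulsive action, I'd need those incomplete responses as a main outcome, or I might miss a group difference at long holds.

For the omission to mislead, though, the missed events must contribute to the quantity I want. Only an entry triggers a blackout. A rat could abandon a hundred starts without adding a second of darkness.

The script is ready. I'll run it unchanged and record five seconds per early entry.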